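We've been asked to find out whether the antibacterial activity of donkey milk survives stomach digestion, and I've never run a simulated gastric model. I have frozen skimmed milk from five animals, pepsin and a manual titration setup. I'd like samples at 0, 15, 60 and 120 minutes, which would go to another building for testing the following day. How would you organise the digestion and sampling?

I'd use the INFOGEST static gastric conditions, with a separate tube for each animal and time point, because milk can clot and make subsampling uneven. Thaw the milk in the fridge, keep the animals separate and do a trial titration on each to learn the acid and base volumes.

For each tube, mix 5 mL milk with simulated gastric fluid, HCl and pepsin to give 10 mL at pH 3 and 2,000 U/mL pepsin. Prewarm to 37 °C, add freshly dissolved pepsin last and shake gently. Stagger the starts, and check the pH at 10 minutes and then every half hour, since it drifts upwards.

Stop each tube by gradually bringing it to a stable pH 8.0 with NaOH, then put it on ice and equalise the volumes. Avoid heating, which could damage lysozyme, a major antibacterial protein in donkey milk, and may also weaken any activity from digested lactoferrin. For time zero, add pepsin to a mixture already at pH 8.0. Include untreated milk at the same dilution, acidified milk without pepsin for 120 minutes, and a blank with water replacing milk, to separate acid, enzyme and salt effects.

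Freeze everything in aliquots, ideally at −80 °C, and send it on dry ice. Ask the testers what volume they need and have them check the pH after thawing. Keep a spare aliquot for SDS-PAGE, which helps distinguish surviving lysozyme from activity due to new peptides.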